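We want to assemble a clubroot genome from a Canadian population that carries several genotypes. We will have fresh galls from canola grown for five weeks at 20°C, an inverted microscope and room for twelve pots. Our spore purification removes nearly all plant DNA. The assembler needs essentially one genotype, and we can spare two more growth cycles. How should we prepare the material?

Host reads usually cause the most anxiety, but your purification deals with those.

The harder step is drawing one lineage from a mixture with only a few attempts. Starting from one individual gives purity at the cost of frequent failure. However, a group that developed inside one small compartment may already be close to a single lineage, while being numerous enough to establish.

In a gall, that group is the 1,000–9,000 spores within a host cell. One genotype probably dominates it, though that is inferred. If you dismissed it as too mixed and used single spores, which typically take in under 15% of attempts, twelve pots might yield one isolate or none.

Start from single cells, which establish in roughly four pots out of five or better and usually give nearly pure isolates. Reserve some parental tissue. Digest chopped galls in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature. Pick sharply outlined cells without leaks or internal boundaries, and pass each through water drops until no free spores remain. Vortex each gently with small beads in 100 µL of water for about 12 minutes, and apply it to three six-day-old susceptible seedlings in one pot.

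After five weeks, sequence purified spores from parent and isolates to at least 40×, using identical filters that retain mixed calls. Assemble an isolate with about 1% mixed SNPs or less, and describe it as nearly pure.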